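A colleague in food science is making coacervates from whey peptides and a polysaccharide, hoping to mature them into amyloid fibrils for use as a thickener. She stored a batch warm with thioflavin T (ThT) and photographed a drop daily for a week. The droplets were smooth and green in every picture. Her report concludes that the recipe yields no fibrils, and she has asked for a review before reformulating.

Most people would start as she did, by watching for brighter droplets. However, fresh condensates already glow, probably because viscosity restrains the dye, and their appearance can hold steady while the sample forms fibrils. Her pictures cannot rule the recipe out. Evidence for this behaviour is narrow, so she should test her own material directly.

She should follow total fluorescence from mixing in a sealed plate at her storage temperature, using 20 µM ThT, 440 nm excitation and 485 nm emission. After subtracting a dye and polysaccharide blank, she can scale any clear rise as (F − Ffresh)/(Fplateau − Ffresh). The time at which this reaches 0.5, repeated across independent batches, is her maturation half-time.

Next, she should compare new and stored material by negative-stain electron microscopy. If a lasting rise accompanies new, unbranched fibrils, the recipe produces them even if every photograph looks alike. A flat curve means only that no conversion was detected, and the grids may still reveal fibrils that stain poorly.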